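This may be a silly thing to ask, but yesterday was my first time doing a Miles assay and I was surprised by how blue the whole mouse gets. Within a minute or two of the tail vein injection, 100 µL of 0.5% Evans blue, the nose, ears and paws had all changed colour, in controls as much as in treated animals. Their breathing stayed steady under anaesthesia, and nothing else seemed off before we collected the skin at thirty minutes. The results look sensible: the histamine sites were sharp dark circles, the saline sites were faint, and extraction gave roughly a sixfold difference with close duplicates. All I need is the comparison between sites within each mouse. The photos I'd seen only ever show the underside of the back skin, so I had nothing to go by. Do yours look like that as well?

Yes, that's just how they should look. Evans blue binds albumin and circulates everywhere, so the nose, ears and paws turn blue within minutes whatever the treatment. It's a handy sign that the injection went into the vein. A mouse that stays pink with a blue tail has usually had a missed injection.

Sharp histamine spots, faint saline sites and a sixfold difference with close duplicates mean the assay worked, so carry on as you are.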